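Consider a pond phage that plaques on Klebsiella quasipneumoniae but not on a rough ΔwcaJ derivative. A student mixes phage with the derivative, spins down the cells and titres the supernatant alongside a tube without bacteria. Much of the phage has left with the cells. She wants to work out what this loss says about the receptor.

The adsorbed fraction, 1 − free titre / time-matched cell-free titre, counts attachment to everything on the cell. It therefore combines binding to leftover polysaccharide with binding elsewhere. Roughness does not make the first contribution zero, and even slow attachment can remove most phage within an hour.

Separating the contributions requires varying the polymer. Compare different capsule mutants at equal densities at 10 and 60 minutes, and size their extracted polysaccharide on alcian blue gels. Binding that tracks large polymer implicates it, while binding without it suggests another receptor. Experimental support is mixed, so test your own host.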